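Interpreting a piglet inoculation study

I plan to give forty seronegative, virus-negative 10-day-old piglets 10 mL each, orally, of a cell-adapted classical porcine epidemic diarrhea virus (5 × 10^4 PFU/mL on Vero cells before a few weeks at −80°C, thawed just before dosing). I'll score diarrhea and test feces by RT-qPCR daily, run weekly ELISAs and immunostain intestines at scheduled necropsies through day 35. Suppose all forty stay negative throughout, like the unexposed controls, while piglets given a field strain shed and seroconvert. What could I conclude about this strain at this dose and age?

The field strain shows that comparable piglets are susceptible and that the sampling detects infection. It does not verify the cell-adapted inoculum, which has its own storage history and was titrated before freezing, so any loss would not cancel between groups. However, this virus keeps well at −80°C, and a few weeks with one thaw should cost roughly a few-fold at most. Reducing the nominal 5 × 10^5 PFU to a trivial dose would take a loss of several logs, which is unlikely with prompt dosing. Back-titrating leftover inoculum would document the dose delivered.

A brief infection could escape scheduled necropsies, but is unlikely also to escape daily RT-qPCR and five weeks of serology in all forty animals, provided the assays recognize the classical strain, as those using conserved targets should.

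The supported conclusion is that this cell-adapted stock did not establish detectable infection in 10-day-old piglets at about 5 × 10^5 PFU orally. Zero of forty puts the upper 95% limit on infection probability at roughly 7%, assuming independent animals. The likeliest explanation is that culture adaptation reduced its fitness in the gut, since Vero plaques do not measure infectivity for pigs. The result does not show an attenuated but immunizing infection, nor does it extend to newborns, other doses or classical strains generally.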